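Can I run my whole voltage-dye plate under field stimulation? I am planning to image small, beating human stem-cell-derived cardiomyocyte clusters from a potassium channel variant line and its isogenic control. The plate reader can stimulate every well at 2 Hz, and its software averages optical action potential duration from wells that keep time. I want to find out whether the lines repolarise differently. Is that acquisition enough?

Best answer: Take a stimulator-off recording of every well first. Paced clusters can look alike even when their spontaneous action potentials differ in duration. This is known from patch recordings of immature KCNH2 N996I clusters in one background, with K897T on the same versus the opposite allele, so it is worth checking with your lines and optics.

Prespecify unpaced and paced duration at 90% repolarisation, and correct for two tests. Average at least ten consecutive beats for each. If the longer line also beats more slowly, compare wells with overlapping cycle lengths.

The probable cause is that stimulation pre-empts a difference in the voltage reached just before firing. An uncalibrated dye does not give absolute voltage, so measure take-off potential and upstroke velocity in a subset by perforated patch, without holding current.

Also change the rate. Around 2 Hz, slow repolarisers can stop following, and your software would discard the very wells you care about. Run the unstimulated pass, follow it with one near 1 Hz, and report both with each line's fraction captured.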